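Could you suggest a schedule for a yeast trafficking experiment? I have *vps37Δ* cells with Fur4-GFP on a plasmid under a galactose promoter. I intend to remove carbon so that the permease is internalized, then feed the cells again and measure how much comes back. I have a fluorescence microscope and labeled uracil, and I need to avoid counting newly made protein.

Use glucose to shut off the promoter. Cycloheximide is the customary choice because recycling is assumed to continue in it, but 0.1 mg/ml at refeeding prevents detectable return in exactly your system, for reasons still unknown.

Induce with galactose for 90 minutes, add glucose for 20, and remove carbon for 60. Restore glucose, then track surface fluorescence and uracil uptake for an hour. Both rise in *vps37Δ*, whereas wild type shows no return and cannot be your positive control. Run the whole schedule without the drug.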